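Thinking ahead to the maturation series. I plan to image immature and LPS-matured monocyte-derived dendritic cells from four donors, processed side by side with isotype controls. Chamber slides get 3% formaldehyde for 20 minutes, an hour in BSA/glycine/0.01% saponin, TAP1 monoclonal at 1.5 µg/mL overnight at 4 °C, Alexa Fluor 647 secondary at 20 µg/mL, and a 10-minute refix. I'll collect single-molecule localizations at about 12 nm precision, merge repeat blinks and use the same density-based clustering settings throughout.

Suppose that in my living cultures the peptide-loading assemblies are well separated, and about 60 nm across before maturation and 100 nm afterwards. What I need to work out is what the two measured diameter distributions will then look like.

Let's draw what we actually locate, which is a dye on a secondary antibody, on a primary, on TAP1. That linkage displaces it by roughly 10 to 20 nm, and localization adds 12 nm of scatter. Both broaden the outline, although random orientations mean we don't simply add the full antibody length to each side.

Could we see clusters without assemblies? Yes, one TAP1 carrying several labelled secondaries can give a cloud roughly 40 to 60 nm wide, even after blink merging. Isotype controls won't define that floor, but isolated spots at very dilute primary will. It approaches our smaller population but is well below the larger one.

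Could the antibodies gather proteins before the refix? Formaldehyde leaves some membrane proteins mobile, so it is possible. To erase our difference, though, it would have to allow large, well-separated, crosslinked assemblies to move together or reorganize extensively. That seems unlikely, and a sample fixed with a little glutaraldehyde would check it.

We should therefore see two broad, overlapping distributions, with the mature one clearly shifted upward. As rough estimates, the immature peak will sit at 70 to 90 nm and the mature peak at 105 to 130 nm, depending on how we define diameter. Incomplete labelling will add small values, and occasional merged neighbours will add a large tail. Most of the 40 nm difference should survive, while the ratio shrinks from 1.67 to roughly 1.4 or 1.5, so we report these as apparent diameters.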